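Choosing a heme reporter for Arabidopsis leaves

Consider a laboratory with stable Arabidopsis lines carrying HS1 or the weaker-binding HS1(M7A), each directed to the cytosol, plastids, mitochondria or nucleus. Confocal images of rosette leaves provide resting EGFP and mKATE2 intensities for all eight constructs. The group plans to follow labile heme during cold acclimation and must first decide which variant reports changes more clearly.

The choice requires a treatment that actually changes intracellular heme. Soaking discs in surfactant-free hemin may produce no signal even in the cytosol, making both variants look useless. Poor uptake is the likely, unproven explanation.

The leaf's biosynthetic pathway offers better control. To increase heme, supply the precursor 5-aminolevulinic acid at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in the dark. To decrease it, apply the synthesis inhibitor gabaculine at 0, 125, 250 and 500 µM for 24 hours. Use leaves of equal age, since young ones show more labile heme.

For every region, calculate R = summed EGFP / summed mKATE2, and normalize to that construct's mock. R should fall with precursor and rise with inhibitor in the cytosol, plastids and mitochondria. Nuclei move too little to guide the choice. Select the variant with clearer responses in both directions, often HS1, provided resting R does not track expression.

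Findings differ across laboratories, and the hemin evidence comes from Nicotiana benthamiana, so confirm these responses in the lines at hand.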